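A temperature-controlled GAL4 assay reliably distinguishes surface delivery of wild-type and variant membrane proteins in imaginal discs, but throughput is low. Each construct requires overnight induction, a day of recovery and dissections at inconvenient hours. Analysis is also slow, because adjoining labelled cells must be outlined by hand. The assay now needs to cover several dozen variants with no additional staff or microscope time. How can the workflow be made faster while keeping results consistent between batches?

Start by keeping the validated induction and recovery times, but let a programmable incubator make the shifts so that dissections fall in working hours. For example, 16 hours at 29 °C from 17:00 on Monday, then 24 hours of recovery, ends at 09:00 on Wednesday. Log the temperature inside a food vial, since it lags behind the air.

Stop outlining individual cells. Mask the whole expressing region automatically, using a channel independent of surface signal, and measure background-subtracted surface over total signal per disc. This removes the need to separate neighbours. If per-cell values are essential, use Cellpose on a junctional marker, or make sparse flip-out clones if new crosses are acceptable.

If you use Gal80ts, also pilot a same-day version: two hours at 29 °C, then two to four at 18 °C for protein to travel from ER to surface. So brief a pulse can label well-separated wing disc cells without clones. Recalibrate for your driver and protein, and check imaging time, since it needs full-depth stacks. It suits gross defects but may miss modest ones.

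Run six to eight variants per batch from timed egg lays, ideally all inserted at one landing site. Stain inverted carcasses in mesh baskets with one antibody mix, keeping live surface labelling on ice, and isolate discs only at mounting. Save microscope time with short stacks at stored positions and fixed settings.

Include wild type and a known retained variant in every batch, and scale results between them. Screen about six animals per variant, then repeat hits and borderline cases from independent crosses.

First confirm that either workflow reproduces your ranking of a few known variants. If dissection remains limiting, prescreen in S2 cells by flow cytometry and confirm in discs.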